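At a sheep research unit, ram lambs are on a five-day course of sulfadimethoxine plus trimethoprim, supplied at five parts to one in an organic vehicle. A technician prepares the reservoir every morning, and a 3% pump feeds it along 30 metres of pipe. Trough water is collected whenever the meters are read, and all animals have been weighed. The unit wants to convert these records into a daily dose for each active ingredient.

Each mouthful delivers its volume times the concentration in the trough. Hence, for ingredient i, daily dose = Σ Cᵢ × V, with Cᵢ in mg/L and each interval's intake V in L/kg.

Cᵢ equals the target times the fraction surviving reservoir, pump and pipe. The five-to-one ratio holds only if both fractions match. Yet sulfadimethoxine's can approach 100% while trimethoprim's is about 5%, even from a newly mixed, visibly uniform reservoir with organic vehicle. That gap is poorly characterised across systems. Two unknown fractions require two measurements, so assay each ingredient in the trough water.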